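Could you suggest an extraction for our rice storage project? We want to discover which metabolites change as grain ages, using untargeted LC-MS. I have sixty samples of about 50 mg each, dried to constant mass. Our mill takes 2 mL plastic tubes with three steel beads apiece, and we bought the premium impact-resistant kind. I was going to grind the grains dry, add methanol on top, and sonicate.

Make one change, and move the flour to a fresh tube before it meets methanol. Steel beads score even premium plastic, and solvent then leaches contaminants from the damaged wall. These add false peaks and can suppress real ones. You can correct for lost flour by weighing, but you cannot filter your way back to a suppressed signal.

Grind in prewashed, fully dried tubes. Pour the flour into a clean, tared tube, holding back the beads, and record its mass. Leave whatever clings, without scraping or rinsing.

Next, sonicate with 1 mL of methanol on ice for an hour and spin until clear. Vacuum-dry a fixed volume of supernatant at room temperature, and take it up in 100 µL of 1:1 acetonitrile and water.

Put blanks through everything, including grinding and a mock transfer. Keep features reaching at least three times the blank, and report intensity divided by transferred flour mass.

Evidence on the size of the benefit is limited, so compare feature counts and total signal in blanks prepared with and without the transfer.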